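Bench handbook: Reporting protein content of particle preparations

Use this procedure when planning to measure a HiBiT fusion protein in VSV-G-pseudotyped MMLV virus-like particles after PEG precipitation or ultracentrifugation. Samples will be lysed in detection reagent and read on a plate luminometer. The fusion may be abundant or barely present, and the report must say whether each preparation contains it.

A quick buffer subtraction can report protein that is absent, because these concentrates give signal even without HiBiT.

1. Process untagged particles identically, making about three independent preparations of each kind, to capture that background and its variation.
2. Read equal volumes beside buffer at the working dilution, so that values compare directly.
3. Proceed if the background is negligible, as with tagged VSV-G, where it contributes about 1%.
4. If it is substantial, require signal clearly beyond the untagged spread and confirm by immunoblot, since background could dominate. Otherwise, report "not detected above untagged background."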